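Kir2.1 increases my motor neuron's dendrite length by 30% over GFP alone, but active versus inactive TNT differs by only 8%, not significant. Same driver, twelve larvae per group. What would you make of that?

My best bet is that dendrite growth depends more on the neuron's electrical activity than on its output. Kir2.1 hyperpolarises the cell, whereas TNT blocks evoked release but leaves firing intact, so compensatory growth with Kir2.1 alone is plausible.

Your baselines differ, though, so compare both TNT lines with GFP alone, raised alongside them. Inactive TNT may retain some activity, and if it also lengthens dendrites, 8% could understate the effect, though probably only modestly.

Also check that TNT works, since weak expression would look the same. Active TNT should largely abolish evoked junction potentials in the target muscle, or paralyse larvae with a broad motor driver. If it doesn't, raise expression with 29°C or a second driver copy.

Then look at the confidence interval on that 8%, because twelve larvae may not exclude a meaningful effect. Test the two effects against each other directly, and add non-conducting Kir2.1 next time, since GFP alone doesn't control for channel overexpression or insertion background.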